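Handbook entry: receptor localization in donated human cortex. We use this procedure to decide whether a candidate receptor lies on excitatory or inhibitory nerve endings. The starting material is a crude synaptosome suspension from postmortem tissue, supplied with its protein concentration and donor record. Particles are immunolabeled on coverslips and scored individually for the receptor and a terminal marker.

1. Minimize pelleting and delays, because even unfixed terminals aggregate.
2. Fix in PBS with 2 mM ethylene glycol bis(succinimidyl succinate) (EGS) for 10 minutes. Even brief, cold, quenched formaldehyde treatment clumps terminals, misassigning receptors.
3. Add 50 mM glycine to inactivate remaining EGS.
4. Leave on positively charged glass for an hour. The negative particles stick without spinning or crosslinking.
5. Check VGLUT1/VGAT overlap before scoring, since double positives suggest aggregates.
6. Compare dispersion with unfixed material, because the evidence for EGS is qualitative and from mice.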